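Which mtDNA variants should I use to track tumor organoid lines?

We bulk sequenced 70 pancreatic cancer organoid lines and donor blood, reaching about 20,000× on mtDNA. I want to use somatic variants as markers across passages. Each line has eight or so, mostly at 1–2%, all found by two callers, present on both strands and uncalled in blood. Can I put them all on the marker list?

Best answer: You could end up tracking sequencing artifacts, since systematic errors at 1–5% can survive your depth and all those filters. Start with markers above 5%. Plot their substitution spectrum by strand, then compare calls at 1–2%, 2–3% and 3–5%, pooling across lines. Real mutations are mostly heavy-strand C>T and light-strand T>C outside the control region. Surplus T>G or weaker strand bias means a bin remains unresolved. Evidence for this cutoff is limited and comes from tumors, so go lower if every added bin matches your high calls.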